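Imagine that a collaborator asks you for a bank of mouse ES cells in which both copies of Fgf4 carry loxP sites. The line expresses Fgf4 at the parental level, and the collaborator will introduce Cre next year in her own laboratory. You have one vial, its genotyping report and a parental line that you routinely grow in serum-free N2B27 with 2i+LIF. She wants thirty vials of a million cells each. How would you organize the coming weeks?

Ask first what these cells will be while they are in your incubator. Cells that lack FGF4 can proliferate very poorly during extended serum-free culture in 2i+LIF, even with MEK already inhibited. That observation comes from just one laboratory, but it is why you would maintain a null line with 10% serum and withdraw it a day or more before an experiment.

Now, our line has not yet met Cre. Its alleles are intact and it expresses the gene normally. Nothing has been lost, so you grow it just as you grow the parent.

Begin by thawing the vial onto your usual coated surface in N2B27 containing 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Replace the medium the following morning. Then passage every two or three days at your normal seeding density, before the colonies become large and dark in the center. While the culture is still small, test for mycoplasma and freeze a couple of vials as insurance.

Next, do the arithmetic that any bank requires. Divide the number of cells you recover by the number you plated, and call that F. To reach N cells in k passages, you must start with at least N divided by F to the power k. Suppose that you aim for thirty-two million and that F is eight. Two passages multiply your cells sixty-fourfold, so half a million will just get you there. Plate somewhat more to cover handling losses.

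Finally, collect the cells while they are growing actively, divide them into vials in your standard cryopreservation medium, cool them slowly and store them in liquid nitrogen. Revive one vial to check viability and genotype before you ship the rest on dry ice.

Your collaborator will have a decision to make about medium once she deletes the gene. Your own expansion stays serum-free from start to finish.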